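Grow bacteria from a mashed lymph node, and you would naturally suppose that they had penetrated its immune tissue. But a dissected node comes with its outer capsule and attached vessels, where bacteria can be stranded. It takes stained sections to show which ones got in.

People who simulate membranes face a related ambiguity. A calcium ion at the depth of the lipid headgroups may be bound to them, or merely floating in the intervening water. Only a count of direct contacts tells which. Both fields risk mistaking proximity for membership.

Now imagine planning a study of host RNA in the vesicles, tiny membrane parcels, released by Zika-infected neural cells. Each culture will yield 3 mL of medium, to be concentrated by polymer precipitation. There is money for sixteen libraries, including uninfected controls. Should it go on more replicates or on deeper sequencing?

Both options assume that what is collected with a structure belongs to it. When that fails, repetition only measures the excess more precisely. The pellet is our whole node, and virus particles are probably its stranded bacteria. Their genomes would waste reads, while any accompanying host RNA could appear as a reproducible change in vesicle cargo.

Sequencing offers no equivalent of a section or a contact count, so the intruders must go beforehand. Particles of the related West Nile virus tolerate heat less well than vesicles do. Heating alone removes their infectivity but leaves RNA traces, so add the RNA-digesting enzyme RNase A first, at 1 U/mL in clarified medium without detergent. Hold at 56°C for an hour, spin at 3,000 × g for 15 minutes, and precipitate the supernatant.

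For Zika, fund a pilot first. It should show intact vesicles, with neither plaques nor viral RNA by RT-PCR. If so, spend the rest on replicates, processing the uninfected controls identically.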